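One part of driver vector to a thousand parts of fluorescent amplifier vector will light up scattered neurons in the mouse hippocampus. Cerebellar Purkinje cells need nearer one in thirty. Switching on depends steeply on vector copies and varies with cell type, so infected cells can stay dark.

The enzyme UltraID, which tags neighbouring proteins with biotin, behaves comparably. A brief, dilute biotin pulse suits cell lines but can yield nothing in primary T cells, possibly because their own enzymes compete for it. In each case a capable system reads as blank at an input fitted to something more sensitive.

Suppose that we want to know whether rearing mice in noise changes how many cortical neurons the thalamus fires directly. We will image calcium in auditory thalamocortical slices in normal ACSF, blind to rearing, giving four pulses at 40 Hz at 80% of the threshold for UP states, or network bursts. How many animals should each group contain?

Sample size depends on the counts, and these come from a stimulus scaled to a different response. If bursting is the sensitive responder, like the hippocampus or the cell line, directly driven neurons will stay as blank as the Purkinje and T cells. Both groups would yield a few erratic cells, and even a large cohort could miss a real difference. The comparison stops short of the remedy, since more current alone fills the map with burst-driven spikes.

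Although the evidence is slim, UP states in these slices often do start at lower currents than short-latency spikes, probably ignited by a few excitable deep cells. Run a pilot with strong input and a quietened network. In each slice, find a current that reliably evokes UP states, typically 50–100 μA. Change to ACSF containing 4 mM CaCl₂ and 4.2 mM MgCl₂, without phosphate or sulfate. Verify that bursts cease while the early field potential holds, then average at least nine burst-free trials. Calculate group size from the variation between animals in those counts.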